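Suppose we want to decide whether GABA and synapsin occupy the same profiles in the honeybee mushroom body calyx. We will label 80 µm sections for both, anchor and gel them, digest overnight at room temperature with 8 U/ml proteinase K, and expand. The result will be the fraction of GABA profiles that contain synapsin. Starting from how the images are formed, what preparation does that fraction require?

Overlap requires two detectable signals. Expansion dilutes label, so once-stained profiles may falsely appear negative. Restaining after digestion seems to add signal, though only anecdote supports this. Therefore, keep the first staining and repeat both incubations unchanged before expanding, allowing four to five days for GABA primary.

Compare with once-stained gels from one brain at matched settings and depth, correcting for expansion. Stay within the original outer 10–20 µm, which GABA antibody reaches. If profiles brighten while a no-primary control stays dark, restain before scoring overlap. If not, stain once.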